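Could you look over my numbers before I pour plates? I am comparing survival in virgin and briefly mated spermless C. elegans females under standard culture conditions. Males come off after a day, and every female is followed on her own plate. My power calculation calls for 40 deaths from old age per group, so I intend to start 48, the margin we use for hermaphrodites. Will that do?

Start 100 virgins and 100 successfully mated females, or about 120 of each for safety. That is your 40 deaths divided by a retention of 0.40, or a cautious 0.33. Set up extra pairings to cover those that fail.

Your usual margin would leave only about 20 deaths per group. Virgin females such as fog-2 mutants can lose more than half their number to vulval rupture, even when hardly any dry out on the wall. A day with males almost eliminates rupture, but roughly half then die when larvae hatch inside them.

Laboratories have had mixed results, so test these allowances on a small cohort of your own. Follow it until every worm is dead, because ruptures can come late.

Write down what counts as rupture before scoring, and note when and why each animal leaves the study. Show those causes separately by group, since equal totals can conceal different selection. Finally, state that your lifespans describe females that escaped both fates, and add an analysis treating both as deaths.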